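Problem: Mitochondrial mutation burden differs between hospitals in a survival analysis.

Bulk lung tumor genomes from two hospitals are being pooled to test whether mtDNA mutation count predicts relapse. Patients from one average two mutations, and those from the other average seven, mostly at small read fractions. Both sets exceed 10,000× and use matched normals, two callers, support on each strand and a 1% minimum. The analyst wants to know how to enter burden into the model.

Real somatic mtDNA substitutions have a characteristic spectrum, mainly C>T on the heavy strand and T>C on the light strand, and artifacts often depart from it. That difference can expose systematic errors that survive all the listed safeguards.

Likely cause: False calls at 1–5% may be inflating one hospital's counts. Adding hospital as a covariate would leave individual patients miscounted.

Check: For each hospital, compare spectra at 1–2%, 2–3% and 3–5% with the spectrum above 5%. Handle the control region separately, as its bias is reversed. Look for diminished strand asymmetry and surplus T>G. Inspect the other substitutions too, because workflows differ, but do not screen for oxidative C>A alone.

Fix: Recount every patient above 5% and fit the relapse model to those counts. Adopt a lower shared cutoff only if each added bin looks like the high-level calls at both hospitals. Record abnormal bins as unresolved, and compare the final burden and recurrent sites with independent lung cohorts. State that the model does not address mutations below the chosen cutoff.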